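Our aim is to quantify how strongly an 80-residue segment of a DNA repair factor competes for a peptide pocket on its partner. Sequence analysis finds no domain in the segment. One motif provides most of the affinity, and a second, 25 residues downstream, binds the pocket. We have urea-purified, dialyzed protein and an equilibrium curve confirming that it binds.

The primary analysis will use a new batch purified cold without denaturants. Dialysis may not restore local structure needed for both motifs to engage, and our existing curve could largely reflect the stronger motif.

We will titrate each batch against partner and a pocket-specific polarization probe of measured affinity, fit its competition constant, and compare that with its wash-free overall dissociation constant. Close agreement will indicate cooperation. Since the generality of such damage is uncertain, the urea batch will remain eligible if it matches native material in competition and intact mass.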